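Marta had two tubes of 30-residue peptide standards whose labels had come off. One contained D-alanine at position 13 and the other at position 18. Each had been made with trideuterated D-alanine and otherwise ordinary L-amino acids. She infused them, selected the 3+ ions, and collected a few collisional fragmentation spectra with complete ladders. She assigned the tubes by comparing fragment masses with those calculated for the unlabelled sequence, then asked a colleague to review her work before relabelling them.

Marta's approach is sound. Precursor charge becomes a concern when a D-residue leaves every fragment mass unchanged. Its position must then be inferred from a gain in normalised intensity of doubly charged y ions, formed by cleavage about one or two bonds to its C-terminal side. In a long peptide, that gain can be present from 4+ and missing from 3+, even when 3+ gives a full ladder.

Her D-alanine carries three deuterium atoms, so fragments containing it are heavier by 3.019 Da. She is locating a mass label, and good coverage from 3+ is all she needs.

For the sign-off, check where the shift begins. With the label at position 13, b13 and y18 are the first shifted members of their series. With it at position 18, they are b18 and y13. Doubly charged fragments move by about 1.509 in m/z. If both series agree, she can relabel the tubes. There is no need to repeat the measurement at 4+ or to collect replicates for intensity statistics.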